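Mouse geneticists reasonably expect a Cdh5-driven label to mean blood vessel lining. In placenta it also marks trophoblast, the tissue facing maternal blood, probably because Cdh5 is expressed there too. Fetal vessels are then overestimated.

Heart researchers expect smooth muscle actin to reveal activated fibroblasts, but after zebrafish heart surgery it misses them and stains other cells. Both labels take in unintended populations away from their home ground.

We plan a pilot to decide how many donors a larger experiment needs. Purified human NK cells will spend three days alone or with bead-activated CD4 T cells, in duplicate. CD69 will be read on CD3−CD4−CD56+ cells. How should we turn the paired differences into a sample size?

Those differences depend on CD3 and CD4, which are also away from home. In co-culture, about 6–40% of NK cells can acquire CD3, and many turn CD4-dim. Excluding them probably removes contacted cells and shrinks the effect. More donors cannot repair that bias, so establish identity first.

1. Check NK purity, and label with 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash before mixing.
2. Harvest with EDTA, and gate live CFSE-positive singlets. Confirm CD56, keeping CD3-positive and CD4-dim events.
3. Check that unlabelled T-only wells leave this gate nearly empty.
4. Calculate donor numbers from the spread of the dye-gated paired differences and the smallest effect worth detecting.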